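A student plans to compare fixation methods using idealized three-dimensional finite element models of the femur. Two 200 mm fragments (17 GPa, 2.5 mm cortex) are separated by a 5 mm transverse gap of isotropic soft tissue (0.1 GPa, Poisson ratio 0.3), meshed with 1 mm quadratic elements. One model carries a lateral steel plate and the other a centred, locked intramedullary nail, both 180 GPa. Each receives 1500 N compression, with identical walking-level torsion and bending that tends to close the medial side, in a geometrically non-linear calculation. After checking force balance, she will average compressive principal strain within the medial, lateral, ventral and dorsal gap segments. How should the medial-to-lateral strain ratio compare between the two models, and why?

The ratio mainly reflects where each construct pivots. Besides holding the fragments, the plate moves the neutral axis to the lateral surface, so compression and the applied bending both close the gap like a hinge. The lateral tissue lies a few millimetres from that hinge, and the medial tissue roughly 25 to 30 mm away. The plate also draws the twisting axis laterally, concentrating torsional shear medially. The centred nail shares compression and torsion evenly around the gap, leaving bending as its main source of asymmetry.

The strain measure could narrow the contrast. Bending around the nail may put the lateral tissue in tension, which might seem to send the denominator towards zero and reverse the ranking. However, stretched tissue contracts sideways, and torsion adds a compressive principal component, so the lateral value stays finite. Bending-dominated loading would give a ratio of roughly three or four. A reversal would need little torsion and bending that almost exactly cancels lateral compression, which is unlikely under combined walking loads.

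The screws and contact surfaces also do more than attach things. They set the working length, and a freely sliding nail allows more motion than a bonded one. This can change absolute strains considerably, but it leaves the nail central and the plate lateral. The gap tissue itself carries load at 0.1 GPa, reducing motion without moving the hinge far from the much stiffer steel. Its bonded faces create edge concentrations, but five quadratic elements across the gap and segment averaging should keep those minor.

She should expect a higher medial-to-lateral ratio with the plate, roughly five or more, because it shields the adjacent tissue while the far side closes. The nail should give a more even distribution, though still above one because of the bending. Plotting signed axial strain alongside will show whether its lateral side is opening.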